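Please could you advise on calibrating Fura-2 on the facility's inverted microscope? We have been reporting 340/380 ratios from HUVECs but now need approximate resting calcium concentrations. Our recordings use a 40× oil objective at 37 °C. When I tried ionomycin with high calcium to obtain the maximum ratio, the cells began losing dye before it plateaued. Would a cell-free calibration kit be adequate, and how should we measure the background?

Yes, a kit is adequate for approximate concentrations, although cytosolic viscosity and protein binding introduce bias. Image about 1 to 5 µM Fura-2 salt in a thin coverslip chamber at 37 °C with identical optics and settings. Measure Rmin, Rmax and β (calcium-free divided by saturated 380 nm signal).

Calculate calcium as Kd × β × (R − Rmin)/(Rmax − R), using the conventional Kd of 224 nM. Expect roughly 50 to 100 nM at rest.

Subtract background at each wavelength before ratioing, using dye-free buffer for standards and a cell-free region for recordings. Estimate autofluorescence from unloaded cells, or finish by quenching with ionomycin and 2 mM manganese.

Your dye loss probably reflects calcium overload. For an in-cell cross-check, measure Rmin first, then try 1 to 2 µM ionomycin with 2 to 5 mM calcium.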